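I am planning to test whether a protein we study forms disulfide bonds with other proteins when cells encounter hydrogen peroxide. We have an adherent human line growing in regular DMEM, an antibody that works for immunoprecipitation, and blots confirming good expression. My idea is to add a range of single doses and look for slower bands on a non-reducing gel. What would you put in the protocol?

Make culture glucose a variable from the outset. Regular DMEM is often high in glucose, which can hide peroxide-induced complexes even at doses that trigger damage signaling. A dose series in that medium alone could therefore mislead you.

1. Establish parallel cultures in 1 g/L and 4.5 g/L glucose DMEM, testing overnight and longer adaptation.
2. Deliver peroxide in the medium each culture grew in. Using buffer only during exposure does not replace the earlier low-glucose growth.
3. Give both arms an untreated control and a diamide control near 200 µM, and sample early, at about 15 minutes.
4. Cap free thiols using 100 mM N-ethylmaleimide in PBS at 37°C for five minutes, followed by lysis with 100 mM iodoacetamide.
5. Immunoprecipitate, since little of the protein may be oxidized, and check that any slow bands disappear in a reduced aliquot.

Your protein may not need low glucose. The evidence is confined to tagged p53 in HEK293T cells, whereas 2-Cys peroxiredoxins and FOXO factors form disulfides readily in high glucose. Compare both arms before calling it unresponsive.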